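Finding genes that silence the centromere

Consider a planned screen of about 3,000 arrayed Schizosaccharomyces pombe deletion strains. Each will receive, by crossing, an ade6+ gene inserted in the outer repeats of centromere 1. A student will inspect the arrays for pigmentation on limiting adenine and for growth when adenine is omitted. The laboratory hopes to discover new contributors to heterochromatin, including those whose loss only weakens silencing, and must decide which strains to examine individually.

Candidates should be chosen by growth. Although pink colonies look like the natural source of partial defects, a colour shortlist is nearly twice as long and contains no more known silencing genes. The readouts detect strong defects about equally well. They part in the intermediate class, where growth is roughly four times richer in known genes, although that figure rests on little evidence. The cause is unknown, and strains that change only in colour could be false leads or weak mutants not yet annotated.

Pin four colonies of each strain, together with wild type, a strong mutant such as clr4Δ and a mild one such as sir2Δ. Five days at 32°C on selective PMG agar, followed by two days at 4°C, is a workable schedule. Make sure the mild control is distinguishable from wild type, then grade both readouts from 1, for strong derepression, to 4, for wild type.

Provisionally accept every strain in growth classes 1 and 2, regardless of colour. Test this choice by calculating, for each class of each readout:

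Known-gene fraction = known silencing genes in the class ÷ strains in the class.

Extend the list one class at a time until known genes stop appearing, and confirm that it contains some mild mutants.

Next, measure native centromeric transcripts by RT-qPCR. Expect about half of the unannotated candidates to pass. Retest the negatives with ura4+ at the same position to identify effects peculiar to ade6+. This cannot replace the RNA measurement, since a mutant occasionally derepresses both reporters but not the native repeats.

Some library strains retain their supposedly deleted gene, so use PCR to verify both the hits and any known genes that were missed. Growth also overlooks real factors, including SHREC components, so an unlisted gene is not ruled out. Remake new hits as independent deletions before further study.

Unless the known-gene fractions favour colour, the growth list is the one to pursue.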